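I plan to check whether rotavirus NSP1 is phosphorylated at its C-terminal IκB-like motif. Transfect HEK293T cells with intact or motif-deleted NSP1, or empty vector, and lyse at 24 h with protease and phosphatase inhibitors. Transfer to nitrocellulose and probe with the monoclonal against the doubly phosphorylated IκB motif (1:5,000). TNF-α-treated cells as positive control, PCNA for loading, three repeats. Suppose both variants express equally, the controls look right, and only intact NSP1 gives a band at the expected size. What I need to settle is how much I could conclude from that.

The main question is whether the antibody could bind the NSP1 motif without phosphate. Deletion removes both the sequence and its phosphorylation sites, so that comparison locates the epitope without independently testing phosphate dependence, and overexpression could magnify weak binding. However, this monoclonal discriminates against the unphosphorylated form of its own IκB target. To mislead, it would have to bind an imperfect, unphosphorylated copy well enough to give a clear band at 1:5,000. Recognition of a phosphorylated mimic is considerably more likely, especially as this type of motif is a natural kinase substrate.

The band could alternatively be endogenous phospho-IκBα stabilized by intact NSP1. That protein runs near 40 kDa, however, well below full-length NSP1 at roughly 55 to 60 kDa, and the TNF-α lane marks its position. Equal expression also excludes simple loss of the deletion variant.

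The result would therefore be good evidence that NSP1 is phosphorylated at its IκB-like motif in transfected HEK293T cells, without needing other viral proteins. Loss of the band after lambda phosphatase treatment, with total NSP1 unchanged, would be a simple confirmation. The blot would not establish the fraction modified, the kinase responsible, or that both serines necessarily carry phosphate.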